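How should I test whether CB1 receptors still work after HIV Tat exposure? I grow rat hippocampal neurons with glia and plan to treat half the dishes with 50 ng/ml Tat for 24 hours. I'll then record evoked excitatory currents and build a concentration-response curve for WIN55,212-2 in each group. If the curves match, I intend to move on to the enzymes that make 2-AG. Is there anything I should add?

Matching curves could send you after those enzymes while the receptors are impaired. In these cultures, at least one form of Tat leaves the WIN55,212-2 (WIN) EC50 and maximum essentially unchanged, yet cuts 2-AG potency about fourfold and removes most of THC's effect.

Add 2-AG curves for both groups at 0.5 Hz, covering concentrations below 0.4 µM and above 1.6 µM, the approximate control and treated EC50 values. One saturating dose won't do, since it still inhibits strongly after Tat. Also apply 0.1–1 µM THC at 0.1 Hz.

Labs disagree about this effect, so check it in sister cultures, all at 0.1 Hz. Use 1 µM THC, plus WIN and 2-AG at your controls' half-maximal concentrations, starting near 8 nM and 0.4 µM. If WIN looks normal but either of the others is weaker, confirm with full curves. If all three agree, WIN is concealing nothing in your hands.

Call CB1 intact and move on to the enzymes only when the 2-AG and THC responses are normal too.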